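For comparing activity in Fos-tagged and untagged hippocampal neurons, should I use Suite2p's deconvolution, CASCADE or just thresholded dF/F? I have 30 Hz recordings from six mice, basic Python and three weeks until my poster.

I would use CASCADE on your Suite2p ROIs, with thresholded dF/F as a cross-check. Its models are matched to each cell's noise level, which helps when tagged and untagged cells differ in brightness, and the Colab notebook should take only a day or two with basic Python.

Subtract 0.7 times the neuropil, calculate dF/F against a running low-percentile baseline of about 60 seconds, and inspect any cells with baselines near zero. Supply fractions rather than percentages, and choose a 30 Hz global excitatory model with 50 to 100 ms smoothing, or a GCaMP8 model if that is your indicator.

For the cross-check, detect transients exceeding about three noise standard deviations for at least 0.3 seconds, and report rate, amplitude, duration and integral, since counts alone miss differences in length. This is easy to explain and makes a good fallback if CASCADE is not running by day three, though it mostly detects bursts. Suite2p's deconvolution is fine for timing and place fields, but its amplitudes scale with brightness, making it the weakest choice here.

In CA1, all three methods may undercount tagged firing, because Fos-induced pyramidal cells tend to give smaller transients per spike, at least in slices. A higher tagged signal then probably understates the difference, equal signals suggest more or differently patterned firing, and a lower signal is ambiguous. Checking this for your tag and indicator takes patching while imaging, so for now state the caveat and label rates as inferred.

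Plot tagged against untagged cells as six pairs, one per mouse, and run your statistics on those. First, though, compare baseline brightness and noise between the groups, because a tag leaking into the calcium channel lowers dF/F under any method. Freeze the analysis after two weeks to leave time for the poster.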